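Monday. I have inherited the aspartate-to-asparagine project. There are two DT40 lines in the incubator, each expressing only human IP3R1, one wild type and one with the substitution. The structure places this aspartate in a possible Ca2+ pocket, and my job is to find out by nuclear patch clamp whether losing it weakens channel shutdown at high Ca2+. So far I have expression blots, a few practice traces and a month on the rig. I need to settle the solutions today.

The usual choice would be 5 mM Na-ATP for plenty of openings, but without Mg2+ that saturates the receptor's ATP response and could make an impaired mutant shut just like wild type. Trying another IP3 concentration wouldn't rescue me.

The ATP EC50 is around 150 µM, so my main pipette solution will be Mg-free with 100 µM Na-ATP and 1 µM IP3. I should lose little peak activity, though the curve will move right, so I mustn't stop at 10 µM Ca2+. I'll make 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, go higher if needed, and spend most patches where wild type declines. So little ATP buffers Ca2+ poorly, which means I need a suitable chelator.

Afterwards I'll repeat at 5 mM ATP, recalculating and measuring free Ca2+ for both series, and confirm any gap at 10 µM IP3. I'll fit the two limbs separately, looking for unchanged activation with higher open probability on the descent. The masking evidence covers only one site, so my two series will have to tell me whether it applies here.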